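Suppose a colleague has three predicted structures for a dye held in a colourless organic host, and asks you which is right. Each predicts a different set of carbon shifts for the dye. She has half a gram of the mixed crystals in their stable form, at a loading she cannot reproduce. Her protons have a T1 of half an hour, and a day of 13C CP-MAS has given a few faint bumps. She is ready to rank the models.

Her ranking can be no better than those peak positions, and she has fewer than forty scans. At fixed time, signal-to-noise goes as one over the square root of T1. Four days would merely double it, while a thousandfold shorter T1 would multiply it by about thirty.

How do we get that? Many of you will suggest a paramagnetic ion, then object that we would have to regrow the crystals around it. We don't. We put a portion in a ball mill with 1.6 mole percent anhydrous copper(II) chloride, add no liquid, and shake at thirty hertz for thirty minutes. For a mean molar mass of 220, that is one milligram per hundred. Relaxation can then take around a second, probably because protons pass magnetization along to the copper by spin diffusion.

Treat this as a starting recipe, since its generality is unproven. She must compare diffraction patterns from before and after, including peak positions, and mill another portion less hard if anything changes. Then she remeasures T1, sets her delay to 1.3 times it, and collects overnight. Now she can rank the models, ideally confirming the winner on an undoped crystal.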